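Anyone preparing tissue for RNA sequencing would assume that ice keeps the cells quiet. From my reading, it only slows them. Cells separated in the cold still turn on heat shock genes, along with a set peculiar to cold, so the supposedly clean baseline overstates natural stress.

Electrophysiologists have their own version. Pressing a recording pipette onto a cultured neuron sends a calcium wave into some of its neighbours, which then fire more readily for several minutes. In both fields, getting at the cells stimulates them, and the result is credited to their ordinary life.

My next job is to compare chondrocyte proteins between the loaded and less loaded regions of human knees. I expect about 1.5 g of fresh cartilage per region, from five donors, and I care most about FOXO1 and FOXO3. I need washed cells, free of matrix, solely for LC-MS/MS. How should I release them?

Getting at these cells takes hours of enzyme treatment, which is my equivalent of the cold dissociation or the pipette. The analogy can't tell me which way a given protein moves, but both FOXOs are known to fall during live digestion. I would underestimate them, and might blur a regional difference.

The neurons settle if left for ten minutes, whereas my cells will never get their matrix back by waiting that way. Hurrying and blocking translation sounds too much like trusting the ice, since signalling and degradation carry on.

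Nothing here requires living cells, so I'll fix first and digest second. Fresh fragments will go into 0.1% paraformaldehyde for 2 hours at 4°C, followed by a PBS wash. Then come 0.1% pronase for an hour and 0.1% type I collagenase overnight, both at 37°C. Fixation this light still lets the cells out and leaves about 7,000 proteins quantifiable.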